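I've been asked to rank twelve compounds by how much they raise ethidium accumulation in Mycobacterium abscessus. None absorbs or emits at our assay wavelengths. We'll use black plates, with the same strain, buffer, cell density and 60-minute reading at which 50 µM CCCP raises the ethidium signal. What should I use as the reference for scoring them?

Stray fluorescence would be most people's concern, but these compounds are invisible at our wavelengths.

The natural reference is CCCP, which means relying on an inhibitor's earlier validation. That becomes risky when the substrate or conditions change. For unknown reasons, a dose that raises ethidium can leave linezolid flat even with a proton-driven pump implicated, inviting a mistaken turn toward ATP-driven exporters. But what would I be changing? Ethidium is itself the thing I'm asked about, and the conditions are those in which it responds. Nothing is being extrapolated.

I'll use 50 µM CCCP as usual, with solvent controls and cell-free blanks on each plate, and express each compound's increase at 60 minutes as a fraction of the CCCP increase.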